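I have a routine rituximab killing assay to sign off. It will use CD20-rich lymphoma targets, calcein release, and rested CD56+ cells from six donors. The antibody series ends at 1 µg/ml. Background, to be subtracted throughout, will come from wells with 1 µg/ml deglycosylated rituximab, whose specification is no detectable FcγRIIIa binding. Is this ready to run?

Every number will rest on something impaired being counted as absent. Impairment usually leaves a remnant, and a sensitive enough responder makes a remnant matter. Bacterial CRISPR interference has this trouble: guides aimed at the supposedly ineffective DNA strand still repress mildly, enough to alter stress tolerance when the gene is dosage-sensitive, so they make biased controls.

My weak guide would be the sugarless Fc, and my sensitive gene the donor cells. The background could read high, shrinking Fc-dependent killing at the top and turning low doses negative.

For rituximab that is a suspicion. But I know that deglycosylated trastuzumab, inert in binding and NK92 tests, still directs primary cells to kill, with a roughly 200-fold shift and about 40% of the parent's lysis at 1 µg/ml. So the plan goes back with two changes. Background will be effectors plus targets without antibody. The deglycosylated rituximab will get the parent's full dilution series in every donor, and I'll report its curve without subtracting it from anything.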